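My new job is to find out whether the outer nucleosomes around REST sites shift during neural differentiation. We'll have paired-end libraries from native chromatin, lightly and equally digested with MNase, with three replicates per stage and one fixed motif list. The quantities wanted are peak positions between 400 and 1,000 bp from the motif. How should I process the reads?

Most people would worry about comparing different sites at different stages, but the fixed list prevents that. What catches my eye is that I'll recognise nucleosomes by length, which merges them with anything equally long in the same place. Bound REST sites can give 122–137 bp fragments, probably from the factor's complex, and a broad window may count these as central nucleosomes. Evidence across labs is uneven, so anyone studying the centre should check their own data.

Those fragments may well be in my libraries. But a fragment that short, covering the motif, cannot have its midpoint 400 bp away. It could rescale a normalised profile, which moves no peaks.

I'll therefore take the ordinary 130–200 bp window, count midpoints in 10 bp bins and smooth over three bins. Then I'll locate the outer peaks in each replicate and compare their positions between stages.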